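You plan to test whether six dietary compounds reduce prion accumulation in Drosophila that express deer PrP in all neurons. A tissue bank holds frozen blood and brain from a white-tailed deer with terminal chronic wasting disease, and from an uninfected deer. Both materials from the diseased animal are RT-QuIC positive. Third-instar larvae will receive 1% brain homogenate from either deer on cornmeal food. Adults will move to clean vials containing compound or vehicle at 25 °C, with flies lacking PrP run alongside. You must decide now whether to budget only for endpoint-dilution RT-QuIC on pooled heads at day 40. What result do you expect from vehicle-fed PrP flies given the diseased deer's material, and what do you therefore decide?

The larvae will eat brain from a terminally affected deer, which should be a rich source of prions, and their neurons will express PrP from the same kind of host. Blood would raise concerns about low titre, but it is not the inoculum here. With little species barrier and forty days for propagation, the straightforward expectation is that vehicle-fed flies will have seeding activity in their heads.

Suppose the experiment were done well and those heads nevertheless gave nothing useful. My first suspect would be that too little inoculum reached neurons, or that replication was too slow within a fly's life. Yet third-instar larvae feed heavily, many larval neurons persist through metamorphosis, and conversion chiefly needs compatible PrP, which is supplied throughout the nervous system. RT-QuIC also detects far less material than a blot for protease-resistant PrP, so even modest propagation should register. I consider outright failure unlikely.

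Residual deer brain could give a misleading positive, but pupation, clean vials and sampling only heads all work against that, and exposed flies lacking PrP will reveal whatever persists. Spontaneous misfolding of the expressed protein would show up in PrP flies given uninfected brain. Eye pigments or lipids could inhibit the reaction at the strongest concentrations, but a dilution series should get past that. Day 40 at 25 °C is also within a normal lifespan, so I expect enough survivors.

Endpoint dilution measures seeding titre, which suits a question about accumulation, although small reductions may escape it.

I expect clearly positive vehicle-fed PrP flies, titratable over several tenfold dilutions, with both kinds of control negative or nearly so. I would therefore budget only for endpoint-dilution RT-QuIC on day 40 heads. My one precaution is to collect several independent pools per treatment from separate vials, so that compound effects can be judged against biological variation. I am fairly confident of a positive result, and less sure of its size.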